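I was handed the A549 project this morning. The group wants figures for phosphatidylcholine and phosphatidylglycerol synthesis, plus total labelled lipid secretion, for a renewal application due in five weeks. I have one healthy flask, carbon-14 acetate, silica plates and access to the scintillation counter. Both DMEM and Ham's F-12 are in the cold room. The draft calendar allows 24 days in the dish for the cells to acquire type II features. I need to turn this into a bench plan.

The calendar is what I most need to change. Secretion per unit protein is highest about a week after plating, while phosphatidylglycerol synthesis keeps falling and would be nearly gone by the proposed date. Crowding is the probable reason, and feeding will not prevent it. Stalled growth, stored fat and returning surfactant protein A could all persuade me that a deteriorating dish had matured, so I will not schedule by them.

1. I will seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum and feed every two to four days. F-12 tends to give less early secretion and does not rescue phosphatidylglycerol.

2. On day 5, I will replace the medium with serum-free DMEM containing 0.5 µCi/mL carbon-14 acetate. I will collect both medium and cells on day 7.

3. Since phosphatidylglycerol matters here, I will label another set from day 2 to day 4. A third set, labelled from day 8 to day 10, will help locate our secretion peak, whose exact timing rests on limited evidence.

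4. I will extract and count the medium lipids, separate the cellular lipids by thin-layer chromatography, count the bands and assay cell protein.

5. I will calculate secretion as lipid counts per millilitre × medium volume ÷ cell protein, then see whether the trend holds per cell.

6. At each harvest, I will stain an unlabelled parallel well with annexin V and propidium iodide, because lipid shed by dying cells can pass for secretion.

7. I will report total incorporation beside the percentages. Phosphatidylcholine can take a growing share of a shrinking total.

In the application, I will describe these values as output per unit biomass and explain that two days of labelling reflects turnover. They will not tell us whether lamellar bodies form later, or how primary cells would behave.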